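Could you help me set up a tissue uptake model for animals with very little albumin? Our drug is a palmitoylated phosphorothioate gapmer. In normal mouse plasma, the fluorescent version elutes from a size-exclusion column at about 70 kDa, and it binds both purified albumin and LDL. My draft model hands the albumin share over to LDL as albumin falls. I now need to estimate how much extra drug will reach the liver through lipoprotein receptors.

First recalculate the handover, including proteins that bind the phosphorothioate backbone. Measure Kd for histidine-rich glycoprotein (HRG), transferrin, albumin, HDL and LDL. Give each a weight w = C/Kd, where C is molar binding-site concentration in low-albumin plasma. Its trace-level share is w/(1 + Σw).

Scarce but tight-binding HRG can outweigh lipoproteins severalfold and elutes near albumin, so your peak neither proves albumin binding nor has to move. HRG's role is unconfirmed, so test it by depletion and add-back. Model extra lipoprotein uptake only if low-albumin plasma actually shifts at your dosing concentration.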